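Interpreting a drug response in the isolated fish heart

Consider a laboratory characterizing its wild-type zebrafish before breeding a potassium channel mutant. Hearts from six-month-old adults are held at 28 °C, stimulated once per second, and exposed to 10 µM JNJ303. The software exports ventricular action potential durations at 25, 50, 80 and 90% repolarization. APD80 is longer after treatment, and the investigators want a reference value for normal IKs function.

A drug's label describes its action in the species where it was characterized. JNJ303 blocks human IKs potently, but its IC50 on zebrafish Kv7.1/KCNE1 is beyond 100 µM. The prolongation expected at 10 µM, roughly a sixth, is therefore probably off-target and would make a false reference value.

Two properties help identify true IKs block. The first is timing. Because the current contributes to phase 3, its loss lengthens APD80 − APD25. Calculate this interval in milliseconds for each heart and compare its change with that in untreated hearts followed equally long.

The second is dependence on IKr. The two currents share the work of repolarization, so losing IKs matters more when IKr is absent. Bathe the heart in 10 µM E4031 for 30 minutes, establish a steady baseline, and introduce the test compound without washout. Its percentage effect should rise.

JNJ303 displays neither property detectably, whereas chromanol 293B at 100 µM can be expected to display both. Supporting data are limited, so confirm this in your own preparation. Assign a response to IKs only when timing, IKr dependence and potency on the zebrafish channel agree.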